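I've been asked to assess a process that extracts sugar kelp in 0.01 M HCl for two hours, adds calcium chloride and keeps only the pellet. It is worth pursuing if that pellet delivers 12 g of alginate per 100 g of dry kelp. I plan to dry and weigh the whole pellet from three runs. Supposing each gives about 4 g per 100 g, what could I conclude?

I would be letting a bulk total speak for one ingredient. Whenever other things enter such a total, the ingredient looks more plentiful than it is. In maize leaves fed labelled carbon dioxide, the final share of labelled malate exaggerates the photosynthetic pool, probably because other pools slowly take up label too.

That could easily happen here. Calcium pellets from such weak acid can be mostly non-alginate, with more fucose than mannuronic acid.

But to mislead me, the extra mass would have to carry the result over the threshold, and 4 g falls far short even with everything counted. A pellet cannot contain more alginate than it weighs. Any alginate left dissolved is irrelevant, since the process discards it.

So I'll weigh as planned. If I get that result, I'll report at most 4 g of alginate recovered per 100 g and recommend dropping the process.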